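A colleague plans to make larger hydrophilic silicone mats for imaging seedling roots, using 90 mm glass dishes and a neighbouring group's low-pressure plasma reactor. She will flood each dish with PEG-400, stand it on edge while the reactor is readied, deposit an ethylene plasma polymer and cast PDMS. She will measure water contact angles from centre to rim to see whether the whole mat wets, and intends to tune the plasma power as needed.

The plan needs an hour of vacuum draining before any tuning of power. In 54 mm dishes, briefly drained PEG-400 deeper than about 50 μm forms an incomplete skin and leaves the silicone water-repellent, near 115°. This is not established for her dishes or that reactor, but she should expect the risk. Otherwise she could spend many castings adjusting the plasma when the liquid is at fault.

I recommend this sequence.

1. She should activate each dish with Ar/O2 plasma, weigh it and cover the floor with PEG-400. Scaling the usual 2.5 g by area gives about 7 g.
2. The dish should drain under vacuum for 60 minutes, tilted about 35° with its opening downward.
3. She should reweigh it and divide the PEG mass by floor area and by 1.123 g/cm³. For a floor 90 mm across, the 30 μm ceiling is about 215 mg. Anything heavier should drain longer.
4. Her starting settings should be argon at 50 W for 10 minutes, ethylene at 16 sccm and 30 W for 1 minute at 0.2 mbar plus 9 minutes at 0.1 mbar, and argon again for 15 minutes. Deposition rates vary between reactors, so she should verify that this yields about 200 nm.
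5. She should look for a closed, matte skin right out to the rim, then cast, cure, peel and rinse.

The smaller dishes give about 20° or less when prepared this way. Her centre-to-rim readings on a first mat will show whether that carries over.

She should keep the vacuum even if she can spread a thin layer by hand. Support from the dish floor and removal of gas or water are both candidate explanations, and a successful mat would not distinguish them. I would approve one pilot mat with the revised draining, followed by the full batch once it wets throughout.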